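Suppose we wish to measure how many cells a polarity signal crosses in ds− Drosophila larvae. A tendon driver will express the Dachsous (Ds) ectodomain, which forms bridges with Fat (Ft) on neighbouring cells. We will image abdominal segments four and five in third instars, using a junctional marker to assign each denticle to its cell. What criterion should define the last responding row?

The experiment introduces an abundance of material in order to test one interaction. Material can have effects apart from its intended target, and leaving it out removes both kinds together. In flow cytometry, for example, cultured mast cells take up antibody stain nonspecifically. Omitting the antibody hides this background, whereas a matched antibody with nothing to recognise reveals it.

Plain ds− larvae likewise show nothing of what excess Ds does apart from signalling. Taking the last row that differs from them could turn a one-cell range into two.

The background is real here, though unexplained: distant rows can shift in ft− larvae, where Ds has no partner to recognise. Measure it using four genotypes, namely ds− and ft−, each carrying the driver with or without the same transgene. Begin with at least five larvae of each. Working blind, calculate polarity per row and larva as anterior-pointing minus posterior-pointing denticles, divided by all denticles, including sideways ones. Subtract each mutant's own baseline, then subtract the ft− shift from the ds− shift. The last responding row is the farthest with a convincing excess toward the tendon and responding cells in between.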